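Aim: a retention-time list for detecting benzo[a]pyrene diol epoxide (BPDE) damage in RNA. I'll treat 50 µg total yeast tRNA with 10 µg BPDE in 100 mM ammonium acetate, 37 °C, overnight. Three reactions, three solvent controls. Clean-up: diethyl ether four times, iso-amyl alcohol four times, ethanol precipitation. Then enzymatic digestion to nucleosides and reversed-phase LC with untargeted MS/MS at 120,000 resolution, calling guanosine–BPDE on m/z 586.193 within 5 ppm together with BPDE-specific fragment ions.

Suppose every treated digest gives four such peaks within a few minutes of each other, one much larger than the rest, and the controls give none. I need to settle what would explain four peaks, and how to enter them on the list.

Let's draw the chemistry familiar from DNA and see what carries over. The usual reagent, racemic anti-BPDE, contains two enantiomers. Guanine's N2 amino group opens each epoxide at C10 to give cis or trans products. With a chiral sugar attached, we get four diastereomers of identical mass and similar fragmentation that can separate on an ordinary reversed-phase column. Guanosine in tRNA has the same amino group and a chiral ribose, so the argument holds. Unequal yields are expected, although the preference for the (+)-trans product in DNA depends partly on a helix geometry that tRNA doesn't share.

Unlike DNA, tRNA is rich in modified nucleosides, so could those impersonate our adduct? The solvent controls exclude ordinary digest components, but not other BPDE products. Those would still need the right formula. Methylguanosine adducts are 14 mass units heavier, the adenosine adduct is 16 lighter, and residual tetrols are far lighter. An incompletely digested adduct could fragment in the source to give 586.193, but should have a heavier precursor at the same retention time, which we can look for in the existing scans. Several such impostors are much less likely than the expected stereoisomers.

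RNA also retains N7 adducts better than DNA, so a positional isomer is possible. However, N2 is the usual stable attachment site, and a cluster of four matches its predicted products. This limits how precisely we label the peaks without undermining their use as damage markers.

Assuming racemic anti-BPDE, we enter them as guanosine–BPDE isomers 1 to 4 in elution order, annotated as probable N2 diastereomers. Each gets its retention time, m/z 586.193, fragments and relative area, with the largest serving as the main marker. We leave individual configurations unassigned until we have standards.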